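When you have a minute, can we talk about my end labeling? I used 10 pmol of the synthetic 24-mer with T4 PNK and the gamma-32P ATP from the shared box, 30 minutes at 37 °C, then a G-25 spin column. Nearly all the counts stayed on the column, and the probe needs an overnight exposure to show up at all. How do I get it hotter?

My best bet is that the labeling failed and the column simply retained unincorporated ATP, since a 24-mer should pass through G-25. I'd check these, in order:

- The shared ATP may be old or degraded. Phosphorus-32 has a 14.3 day half-life, and radiolysis and repeated thawing also reduce incorporation. Use a lot within about two weeks of its reference date, and confirm that the vial says gamma.
- The kinase or its buffer may be tired. Try another tube of enzyme and fresh buffer, since DTT oxidizes. Avoid ligase buffer, which contains cold ATP.
- The oligo may be blocked or dirty. Check that it was ordered with a free 5' hydroxyl. An existing phosphate needs phosphatase treatment, followed by removal or inactivation of that enzyme. Otherwise, desalt the oligo, because ammonium and phosphate inhibit PNK.
- The column may be trapping probe. Check the specified speed and loading volume, and don't let the resin dry.

To tell these apart, label your oligo alongside one that has worked before, and run a trace of each, before and after the column, on a 15 to 20% urea gel. Stop while the free ATP is still on the gel. If both fail, suspect the reagents. If only yours fails, it's the oligo. A strong band that disappears after cleanup points to the column.

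For the next attempt, use 5 pmol of oligo, 5 µL of fresh ATP (6000 Ci/mmol, 10 µCi/µL) and 10 units of PNK in 20 µL for 30 to 60 minutes at 37 °C. That supplies about 8 pmol of ATP, whereas 1 µL could label at most a sixth of your original 10 pmol. Heat the oligo briefly and chill it first in case structure hides the 5' end.

A good probe should show on a phosphor screen within an hour or so. If yours still fails after desalting while the control works, reorder it.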